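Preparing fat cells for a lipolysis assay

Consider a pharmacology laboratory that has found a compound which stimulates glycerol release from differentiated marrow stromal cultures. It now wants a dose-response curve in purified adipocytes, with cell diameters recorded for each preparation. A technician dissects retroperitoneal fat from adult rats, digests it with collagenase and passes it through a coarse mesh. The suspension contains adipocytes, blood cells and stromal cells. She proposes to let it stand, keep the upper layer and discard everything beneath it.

A fat cell rises in buffer when lipid makes up more than roughly two fifths of its volume, which corresponds to a single droplet about three quarters as wide as the cell. Mature white adipocytes in tissue far exceed this threshold.

Buoyancy cannot be assumed for adipocytes generated in culture. Some cultures yield a floating layer, while others, notably OP9 after six days of induction, can deposit even their largest cells in the pellet. The cause of this variation has not been established, so both fractions of a cultured preparation should be examined before either is discarded.

In this example, cultures supplied only the earlier finding. The cells being purified come directly from adult rat fat, and the technician's proposal is correct. She should allow a few minutes for them to rise, withdraw the underlying liquid and sediment, and gently add warm buffer containing albumin. After about three such washes, she can size a sample and dispense the remainder into assay tubes, swirling between transfers to keep the cells evenly suspended.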